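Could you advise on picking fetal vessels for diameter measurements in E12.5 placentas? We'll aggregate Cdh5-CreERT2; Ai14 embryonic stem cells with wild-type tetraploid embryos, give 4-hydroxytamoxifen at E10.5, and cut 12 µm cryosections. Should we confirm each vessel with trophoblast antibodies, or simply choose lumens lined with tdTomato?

You'd be letting one signal decide identity, which fails when something else in the sample can produce it. Water testers meet this when other bacteria cloud the culture wells meant to reveal Legionella.

In an ordinarily bred conceptus, that something is trophoblast. Your pulse labels sinusoidal giant cells and syncytiotrophoblast layer I, though not layer II, probably through their own Cdh5 expression. Maternal blood spaces then acquire red borders and pass for fetal vessels.

But trophoblast has to carry the driver and reporter to turn red. Yours comes from the wild-type tetraploid partner and has neither, while the stem cells supply the fetal endothelium. A red lining in your labyrinth therefore identifies a fetal vessel. Skip the trophoblast antibodies, choose tdTomato-lined lumens, and measure their diameters as usual.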